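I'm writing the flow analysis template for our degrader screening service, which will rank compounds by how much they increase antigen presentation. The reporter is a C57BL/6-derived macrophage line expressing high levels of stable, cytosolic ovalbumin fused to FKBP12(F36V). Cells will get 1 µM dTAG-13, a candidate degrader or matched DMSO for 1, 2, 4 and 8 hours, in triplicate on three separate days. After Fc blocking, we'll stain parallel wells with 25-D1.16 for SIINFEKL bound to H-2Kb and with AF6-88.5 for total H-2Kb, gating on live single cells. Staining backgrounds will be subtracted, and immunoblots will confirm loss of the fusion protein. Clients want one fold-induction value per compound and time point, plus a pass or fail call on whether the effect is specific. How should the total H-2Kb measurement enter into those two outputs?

Total H-2Kb looks like a natural denominator, but it can respond to the very event you are measuring. Class I molecules need peptide to leave the ER and remain stable at the surface. Degrading a large pool of otherwise stable ovalbumin releases a burst of peptides, including SIINFEKL, which binds Kb very well. If peptide supply is limiting in these cells, a perfectly specific degrader could raise total Kb. Dividing by it would then shrink the real effect, possibly most for your best compounds, and requiring it to stay flat could fail them outright. I can't tell how large that rise will be, though your dTAG-13 wells will give you an idea.

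The opposite risk is also real. These are macrophages, so a candidate or a contaminant that activates them could increase class I expression and antigen processing, lifting both stains without any targeted degradation. The immunoblot shows that the fusion disappears, but not that its loss caused the extra presentation. A rise in total Kb therefore fits both a good compound and a nonspecific one, and I am confident that no cutoff on it will reliably separate them.

The staining itself worries me much less. The two antibodies are in separate wells, so they cannot compete, and Fc blocking, live gating and background subtraction address the main sources of false signal.

I would define fold induction as the background-subtracted 25-D1.16 median fluorescence for the compound divided by that of DMSO at the same time on the same day. Average the triplicates, then take the geometric mean across the three days. Report total Kb as its own fold change alongside, and keep it out of both the calculation and the pass rule.

For the specificity call, add one control, the same line expressing comparable cytosolic ovalbumin without the FKBP tag, with basal presentation measurable above background. General stimulation should still increase presentation there, whereas degradation through the tag should not. Pass a compound when it depletes the fusion and reproducibly induces 25-D1.16 staining more in the reporter than in that control, by a margin set from dTAG-13 and DMSO validation runs.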